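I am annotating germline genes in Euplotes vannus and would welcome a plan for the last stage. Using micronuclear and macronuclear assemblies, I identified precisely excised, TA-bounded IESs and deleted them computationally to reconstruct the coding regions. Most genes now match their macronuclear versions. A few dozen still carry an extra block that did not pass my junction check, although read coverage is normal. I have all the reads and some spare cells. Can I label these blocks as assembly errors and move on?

First test whether each block is two IESs with a scrap of coding DNA between them. Aligners merge such neighbours into one gap. Your check then tries a single cut, loses the retained spacer plus one TA, and refuses the result.

Look at the macronuclear junction for two TAs with one or a few bases between them. Find that same short stretch inside the micronuclear block. Delete the segment on either side, leaving the stretch intact. Accept the split only if both segments are TA-bounded, meet the minimum length among your confident Euplotes IESs, and together account for the net insertion. The reconstructed gene must match exactly. Note any alternative splits.

Also map micronuclear reads onto the macronuclear assembly. Clusters of alignment ends away from chromosome tips may reveal sites you never called. Reassemble those locally and apply the same test.

I cannot tell you how many blocks this will explain, as the procedure has no benchmark. Because short motifs match by chance, inspect reads covering the spacer and outer junctions, and use your spare cells to amplify and sequence several loci. Label whatever remains as unresolved.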